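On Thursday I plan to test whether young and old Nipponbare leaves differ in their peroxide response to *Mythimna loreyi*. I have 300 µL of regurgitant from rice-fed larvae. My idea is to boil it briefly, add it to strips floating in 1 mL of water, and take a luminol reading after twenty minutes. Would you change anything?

Yes, replace boiling with overnight dialysis against cold water, using a 3.5 kDa cut-off. This regurgitant can blank out a leaf burst by suppressing luminol's glow, even when diluted 500-fold. Heat probably won't cure that, and dilution sacrifices activity, whereas dialysis lets the interference out and retains large elicitors. Use 10 µL of the retained liquid per 1 mL assay, scaled up for any swelling. Twenty minutes could miss much of the response, so sample both leaf ages and their water controls at zero, one, three and five hours.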